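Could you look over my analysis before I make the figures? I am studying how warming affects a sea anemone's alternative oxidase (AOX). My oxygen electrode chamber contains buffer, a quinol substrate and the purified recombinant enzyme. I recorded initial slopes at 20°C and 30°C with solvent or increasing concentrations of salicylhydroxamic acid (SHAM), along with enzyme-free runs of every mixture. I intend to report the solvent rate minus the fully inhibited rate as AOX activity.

Your subtraction is suitable. The time to distrust it is when dosing intact animals that have AOX. There, SHAM or cyanide alone can push oxygen use well above the unstressed control, possibly through other oxidases or altered energy demand, and stress can cancel or invert the response. One then measures what SHAM removes in the presence of cyanide.

Your chamber holds purified enzyme, with no cytochrome pathway, tissue oxidases or ATP demand, so proceed as planned.

1. Subtract the matching enzyme-free slope from every run, because quinols can oxidize spontaneously.
2. At each temperature, select a SHAM concentration beyond which inhibition no longer increases. Experience with this inhibitor varies among labs, so confirm that plateau in your own titration.
3. Calculate activity as corrected solvent rate minus corrected SHAM rate, and divide by the amount of enzyme.
4. Compare temperatures across replicates, using the correct oxygen calibration for each.

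Label the figure as SHAM-sensitive specific activity under your assay conditions.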